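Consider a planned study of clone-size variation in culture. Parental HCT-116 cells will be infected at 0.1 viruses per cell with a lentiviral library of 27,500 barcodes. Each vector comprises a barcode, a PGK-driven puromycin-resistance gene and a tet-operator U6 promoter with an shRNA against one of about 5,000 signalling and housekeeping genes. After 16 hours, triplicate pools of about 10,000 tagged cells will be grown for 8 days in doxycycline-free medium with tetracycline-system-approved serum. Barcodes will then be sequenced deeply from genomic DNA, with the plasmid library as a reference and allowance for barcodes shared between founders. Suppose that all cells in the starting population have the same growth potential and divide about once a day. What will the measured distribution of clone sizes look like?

It helps to follow one founder after infection. Over the first day or so the vector integrates, and the cell's transcription machinery meets a U6 promoter containing tet operators. Those operators silence nothing by themselves. They need Tet repressor bound to them, and doxycycline works by removing that repressor. Your cells are parental HCT-116, and the vector as described supplies no repressor. The hairpin will therefore be transcribed from the start, regardless of the doxycycline-free medium and approved serum.

Over the next two to four days, the target protein declines in cells with an effective hairpin. Many will not care, but those losing a ribosomal, proteasomal or needed signalling component will slow, arrest or die, with about half the experiment still to run. An unaffected founder makes roughly 256 cells in eight days, whereas one that stops after three divisions makes eight. With a library aimed at signalling and housekeeping genes, that should affect a noticeable minority of clones, although the exact fraction cannot be predicted.

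Equal founders would show some spread anyway, from cell-cycle position, integration timing and barcode sharing. The first two should mostly contribute around two- to fourfold, and you are allowing for the third. The plasmid reference corrects for starting abundance, but cannot correct for what a hairpin does afterwards.

I would expect a main peak around one to a few hundred cells, with a substantial tail of small clones and some dropouts. The distribution will be broader than neutral growth would produce, and will suggest differences in growth potential that the labels themselves created. You can recognize this because the same hairpins, and different hairpins against the same essential genes, will tend to be depleted across pools. To measure intrinsic variation, use a barcode-only library, or cells expressing Tet repressor in which you have verified repression.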